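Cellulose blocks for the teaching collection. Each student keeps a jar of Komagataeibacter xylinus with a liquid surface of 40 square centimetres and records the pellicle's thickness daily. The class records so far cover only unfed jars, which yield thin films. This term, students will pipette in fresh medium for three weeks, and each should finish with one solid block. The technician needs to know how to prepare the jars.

Thickness accumulates at the surface, but even 1 mm daily feeds can sink a floating pellicle, so successive films pile up unbonded.

1. Fix sterile stainless steel mesh rigidly at the starting liquid level, so the first film anchors itself.
2. Use openings near 1 mm, which cellulose can enter. Openings around 0.2 mm give no hold, while 2 mm openings retain more material at harvest. This guidance is approximate, so check attachment and peeling in a spare jar.
3. After the film forms, add 4 mL on top daily to sustain growth.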